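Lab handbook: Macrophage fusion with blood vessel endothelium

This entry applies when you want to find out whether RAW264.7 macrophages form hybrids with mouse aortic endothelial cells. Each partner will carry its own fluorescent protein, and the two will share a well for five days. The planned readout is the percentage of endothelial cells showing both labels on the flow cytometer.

A quick negative in 10% FBS could wrongly rule out fusion. Paired with one rat lymphatic line, RAW264.7 cells give far higher double-positive fractions without serum. Aortic cells need their own test.

1. Seed overnight in DMEM with 5% FBS so cells attach.
2. Rinse, then give parallel wells five days in 10% FBS or serum-free, low-glucose DMEM with 1% BSA, to reveal any medium effect.
3. Count live cells and image with Hoechst, because death and engulfment can mimic fusion.
4. Adopt BSA if double-positive cells become more numerous and are mostly multinucleated, with both labels throughout.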